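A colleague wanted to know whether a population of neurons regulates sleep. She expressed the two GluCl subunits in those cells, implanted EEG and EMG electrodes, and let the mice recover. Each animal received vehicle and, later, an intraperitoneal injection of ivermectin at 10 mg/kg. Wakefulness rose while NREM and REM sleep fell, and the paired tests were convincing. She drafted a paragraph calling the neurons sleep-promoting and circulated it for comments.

The conclusion should come out of the draft, and softening it to "suggests" would not be enough. Ivermectin at this dose can make mice wake more and sleep less in both stages even when they have no functional channel. Her comparison changes drug exposure and neuronal activity together, and pairing cannot separate them. The drug could even be concealing a wake-promoting role. For now, she should write that the pattern matches ivermectin's own effect and that the neurons' role remains open.

The main repair is to establish a usable dose. There seems to be little room, since 5 mg/kg can work without detectably affecting control sleep, while 2.5 mg/kg may leave sleep unchanged even with both subunits. Those figures rest on limited evidence with propylene glycol as the vehicle, so she must check them in her own preparation.

1. She should prepare controls with the same surgery but only the β subunit, which cannot form a working channel.
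2. She should record them for 24 baseline hours and at least 48 hours after each candidate dose, beginning with 5 mg/kg. A dose passes only if no state shifts and the confidence intervals rule out changes comparable to the one she seeks.
3. She should confirm silencing in two-subunit mice on the second day, by electrophysiology or by c-Fos with a cell-type marker.
4. Both groups should receive vehicle and then ivermectin at the same circadian time. She should record four days and examine each light and dark phase, because effects may be delayed or confined to one phase.
5. She should calculate (ivermectin − vehicle) in two-subunit mice minus (ivermectin − vehicle) in controls, and test the group × treatment interaction.
6. Any later challenge, such as sleep deprivation, should have its own drug-only control.

Giving controls 10 mg/kg would also show whether her original effect exceeds what the drug does alone.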